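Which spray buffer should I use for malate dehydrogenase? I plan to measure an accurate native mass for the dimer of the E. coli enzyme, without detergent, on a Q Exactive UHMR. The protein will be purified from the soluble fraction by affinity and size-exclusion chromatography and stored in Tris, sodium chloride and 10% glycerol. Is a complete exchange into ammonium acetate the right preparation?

Yes, exchange it completely. Glycerol earns a place in the spray when the sample consists of E. coli membrane vesicles, where 5% (v/v) brings many more protein species into view. Your enzyme will be purified and soluble, so it has no membrane to escape from. Leftover storage components can form adducts that broaden the peaks and push the apparent mass upward, which works against an accurate measurement. Pass the protein through two desalting spin columns equilibrated in 200 mM ammonium acetate, dilute it to a few micromolar, and spray it without glycerol.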